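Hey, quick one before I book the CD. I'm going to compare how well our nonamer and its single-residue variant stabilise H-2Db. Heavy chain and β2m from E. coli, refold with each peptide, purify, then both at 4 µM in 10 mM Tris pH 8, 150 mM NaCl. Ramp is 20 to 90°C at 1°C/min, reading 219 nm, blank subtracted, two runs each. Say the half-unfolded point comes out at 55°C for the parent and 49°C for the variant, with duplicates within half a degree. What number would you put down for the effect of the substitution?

Let's start with what textbook melt analysis assumes: a single domain unfolding reversibly between two states. We have three components, and once peptide leaves, the heavy chain unfolds and tends to aggregate. Our midpoint therefore depends on scan rate and cannot give an equilibrium ΔΔG or Kd. With identical concentrations and ramps, though, it remains a good comparative measure.

We also have β2m contributing at 219 nm and melting on its own at roughly 60 to 65°C. To mislead us, it would have to dominate the signal change, but the larger, partly helical heavy chain supplies most of that, and both midpoints lie below the β2m transition. If a late shoulder appears, we take the first transition for both.

Tris will drift to roughly pH 7.2 or 7.3 around these temperatures. Both samples follow the same drift, and the midpoints are less than 0.2 pH units apart, too little to explain the gap.

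So we put down an apparent ΔTm of −6°C, from 55 to 49°C at 1°C/min, far beyond the half-degree spread between duplicates. The variant stabilises H-2Db less well than the parent. Go ahead and book the CD.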